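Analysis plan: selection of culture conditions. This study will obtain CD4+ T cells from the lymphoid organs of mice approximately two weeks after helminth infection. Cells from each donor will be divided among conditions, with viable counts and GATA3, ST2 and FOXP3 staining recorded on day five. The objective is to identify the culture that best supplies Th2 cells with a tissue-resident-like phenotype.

The primary condition will contain human IL-2 (100 U/mL) and mouse IL-33 (25 ng/mL), without anti-CD3/CD28, IL-4 or anti-IFN-γ. Conventional activation is unsuitable because, in previously primed Th2 cells, it depresses ST2+ frequency and yield despite added IL-33. Anti-CD3/CD28 and IL-2-only cultures will therefore serve as controls. Any TSLP supplementation will include IL-25 (25 ng/mL each), as the benefit requires both.

Conditions will be ranked within donors by viable count multiplied by the GATA3+ST2+FOXP3− fraction. Evidence is limited to Heligmosomoides polygyrus, so other infections will require confirmation against these controls.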